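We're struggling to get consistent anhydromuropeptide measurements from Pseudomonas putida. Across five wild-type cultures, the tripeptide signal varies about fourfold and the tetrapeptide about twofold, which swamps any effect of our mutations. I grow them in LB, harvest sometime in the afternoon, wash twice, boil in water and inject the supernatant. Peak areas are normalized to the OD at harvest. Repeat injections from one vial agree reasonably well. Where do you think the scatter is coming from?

My best bet is harvest timing. Recycling pools change with growth phase, and an afternoon LB culture could be exponential or nearly stationary, which OD normalization cannot correct. Your repeat injections largely clear the instrument.

- Fix the growth state first. Dilute overnight cultures to OD600 0.01, keep flask volume, shaking and temperature constant, and harvest equal OD units at 0.5.
- Washing is the next suspect, because live cells keep processing these intermediates and can leak them. Chill promptly, wash once in ice-cold 0.9 percent NaCl, and keep the timing identical.
- Slow or uneven heating lets enzymes keep working, which could change the tripeptide to tetrapeptide ratio. Resuspend in a fixed volume of near-boiling water and boil for 15 minutes in locked tubes.

To separate these, split one culture into four and process each independently, alongside four separate cultures harvested at matched OD. Scatter among the splits implicates preparation, while scatter only among cultures implicates growth. If both are tight, you have fixed it. Plotting your existing values against harvest OD may give you the answer today.

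If variation persists, try a defined medium and check for ion suppression with a dilution series. An internal standard added at extraction will also help, and mutants should be harvested at the same OD as wild type even if they take longer.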